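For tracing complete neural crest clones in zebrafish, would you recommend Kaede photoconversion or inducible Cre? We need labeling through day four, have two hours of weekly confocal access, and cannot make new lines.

I would use inducible Cre, provided you can obtain an existing neural crest driver, such as sox10:CreERT2, and a compatible reporter. Its label is permanent, whereas converted Kaede dilutes with division and may vanish from the most proliferative descendants by day four. Cre also needs no confocal time for induction.

Cross to ubi:Zebrabow if available, since color helps separate clones, or otherwise to ubi:Switch. Pilot 0.5, 2 and 5 µM 4-hydroxytamoxifen for two hours at around 12 hours postfertilization, protected from light, then wash thoroughly. Include vehicle controls for leakiness, and choose a dose that leaves most embryos unlabeled, so positives usually have one founder. Recombination lags behind treatment, so late events will mark only part of a lineage.

Prescreen on a fluorescence stereoscope, fix at day four, and save the confocal for the best larvae. Check the whole animal on both sides because crest clones disperse widely. PTU from about 24 hours helps reveal labeled melanocytes, though it can affect craniofacial development. Also confirm that the reporter is expressed in every derivative you plan to score.

Kaede is better when you need a known starting cell and only a day or two of tracing. If it is your only available line, convert one cell per embryo, keep the fish dark, and treat day-four counts as minimums.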